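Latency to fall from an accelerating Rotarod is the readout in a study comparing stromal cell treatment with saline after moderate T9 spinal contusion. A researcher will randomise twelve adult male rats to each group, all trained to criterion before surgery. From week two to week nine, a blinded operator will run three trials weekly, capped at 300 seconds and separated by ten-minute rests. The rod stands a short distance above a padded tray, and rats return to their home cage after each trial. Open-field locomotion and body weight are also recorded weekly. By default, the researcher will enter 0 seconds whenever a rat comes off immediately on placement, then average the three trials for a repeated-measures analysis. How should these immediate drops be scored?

A zero is meaningful if the rat cannot stay on the rod. That is plausible soon after a moderate T9 contusion, so discarding every immediate drop would remove the worst impairment. Randomisation and blinding address allocation and operator bias, ten-minute rests should limit fatigue, and the recorded weights allow differences in size to be examined.

The apparatus, however, also teaches the rat something. A short drop onto padding costs almost nothing, ends the forced exercise and is followed by a return to the home cage. Over 24 trials, a capable rat could learn that stepping off is the quickest way home. Training to criterion shows willingness before surgery, but cannot ensure that it persists once the task becomes harder.

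Would this matter? A rat scoring 150, 150 and a voluntary zero averages 100, an apparent loss of a third of its performance. Nor must such errors balance between groups, because treatment could alter both the ability to jump and the discomfort that motivates it. Open-field scores can expose a mismatch, but cannot classify a trial, since a rat that walks well may still lack balance. Simply replacing all zeros with retries would favour impaired animals. The distinction has to come from how the rat leaves the rod.

I would therefore replace the automatic zero with a rule fixed before testing and applied blind from video. Score 0 when a properly placed rat tries to stay on but cannot. Treat a clear deliberate dismount or faulty placement as invalid, and repeat it once after the usual rest, spent in a holding cage. Average the valid trials, leaving the session missing if there are none, and use a mixed model. Because intent will sometimes be ambiguous and missingness may not be random, report invalid trials by group and week, and check whether the conclusion survives scoring them all as zero.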